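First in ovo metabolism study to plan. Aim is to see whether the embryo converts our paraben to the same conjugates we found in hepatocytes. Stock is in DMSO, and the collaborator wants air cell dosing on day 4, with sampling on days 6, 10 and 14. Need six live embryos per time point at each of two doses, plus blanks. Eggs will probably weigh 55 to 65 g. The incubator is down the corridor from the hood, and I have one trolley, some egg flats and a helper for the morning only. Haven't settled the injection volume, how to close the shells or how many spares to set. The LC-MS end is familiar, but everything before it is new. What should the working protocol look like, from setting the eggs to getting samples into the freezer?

I'd set 110 eggs and inject 50 µl containing 5 µl DMSO, sealing with tape. You need 54 live embryos including vehicle blanks, and this allows for infertility and deaths.

1. Beforehand, check that the paraben stays dissolved in 10% DMSO in saline. If not, use 5 µl of neat stock. Rehearse on a dozen eggs at the top dose, and confirm approval requirements for day 14.
2. Rest the eggs overnight, then weigh, number in pencil and incubate on their sides at 37.5°C and 55% humidity, with turning. This is day 0.
3. On day 4, candle and mark the air cells. Randomise 28 live eggs each to vehicle, low and high dose, leaving the remainder uninjected for matrix blanks. Dose per egg and calculate per gram afterwards.
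4. Have your helper candle and ferry 12 at a time, on flats padded to hold them on their sides in an insulated box, keeping each batch out for under 15 minutes. Include all groups in every batch.
5. Wipe with 70% ethanol, pierce the blunt end and inject warmed solution about 3 mm in, above the membrane. Use separate syringes for each group. Tape the hole and lay each egg on its side before starting the next. Even a few minutes upright may increase deaths, probably because the embryo floats just beneath the DMSO. Keep eggs horizontal on the trolley and in the incubator, and resume turning after an hour. Freeze some of each dosing solution.
6. Candle on day 5, then every two days, logging and removing deaths.
7. Sample six live eggs per group each time, blanks first. Draw allantoic fluid before disturbing other membranes, since excreted conjugates collect there, though expect little on day 6. Decapitate the embryo, rinse it and collect it whole on day 6, separating the liver on days 10 and 14. Keep yolk too.
8. Weigh into prelabelled tubes, snap freeze immediately and store at −80°C, because esterases keep hydrolysing parabens.

Also dose three infertile eggs and incubate them alongside, to distinguish embryonic metabolism from breakdown in the egg. Avoid paraben-containing hand creams, and run a procedural blank each sampling day.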